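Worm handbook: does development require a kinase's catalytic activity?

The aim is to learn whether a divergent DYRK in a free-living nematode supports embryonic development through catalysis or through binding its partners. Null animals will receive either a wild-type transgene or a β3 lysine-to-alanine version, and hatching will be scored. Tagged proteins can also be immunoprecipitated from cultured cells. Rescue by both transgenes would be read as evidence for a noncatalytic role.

1. Assay the mutant protein before building lines. Rescue says little about catalysis if the rescuing enzyme still works. In a divergent DYRK of Trypanosoma brucei, this substitution removes only about half the activity measured on a generic substrate. That does not establish the same for the worm enzyme, but it makes the check worthwhile.

2. Do not substitute a phenotype for the assay. The trypanosome mutant dominantly weakens growth arrest about as much as gene deletion does. Among its nearly inactive counterparts, some are dominant and others are not.

3. Immunoprecipitate wild type and mutant, together with a mock sample from cells without tagged kinase. The mock defines what background looks like.

4. Equalize the kinases by western blot, so that a difference in yield is not mistaken for a difference in catalysis.

5. Measure phosphorylation of a substrate that wild type accepts, using the ATP concentration planned for your biochemical work. Take several time points and compare initial slopes, since plateaus hide differences in rate.

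6. Keep the lysine mutant if its slope is close to the mock's and wild type's is much steeper. Additional alleles are then unnecessary.

7. If its slope clearly exceeds the mock's, test a new preparation together with catalytic-aspartate and activation-loop mutants. Such a panel works for the trypanosome enzyme, where several point mutations leave about a tenth of normal activity or less. If every variant remains high, improve the purification and repeat.

8. Confirm that the chosen variant is well expressed in worms, because missing protein also fails to rescue. Check for toxicity in a wild-type background too, since an inactive protein can do harm of its own. One inactive trypanosome deletion mutant kills parasites given a mimic of their differentiation signal.

9. Report the activity as an in vitro value, because that is what you measured. Carry out the rescue with the well-expressed, nontoxic allele that assays near background.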